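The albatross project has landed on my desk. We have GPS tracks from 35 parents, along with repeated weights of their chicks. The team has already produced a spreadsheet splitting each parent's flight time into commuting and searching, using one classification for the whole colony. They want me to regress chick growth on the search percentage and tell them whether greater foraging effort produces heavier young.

My regression depends on what that percentage measures. If one state covers all searching, wide sweeps may end up under commuting, barely affecting some parents and badly shortchanging others. An apparent effect of effort could then reflect search scale.

First I'll run two colony-wide hidden Markov models, one with search and transit, the other with focused search, broad search and transit. If the maps show the extra state separating winding flight from direct commuting, I'll recalculate each parent's total search and run the growth regression both ways. Without feeding records, I can only call either predictor putative foraging.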